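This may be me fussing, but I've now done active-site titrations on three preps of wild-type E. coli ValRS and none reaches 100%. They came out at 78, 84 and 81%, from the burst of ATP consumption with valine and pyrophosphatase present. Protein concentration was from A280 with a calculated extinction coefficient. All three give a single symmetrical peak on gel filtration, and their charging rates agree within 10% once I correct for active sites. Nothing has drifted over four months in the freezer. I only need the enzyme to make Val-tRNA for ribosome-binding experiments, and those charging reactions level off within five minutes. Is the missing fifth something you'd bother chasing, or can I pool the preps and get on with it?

Pool them and get on with it. Around 80% active is normal for a good synthetase prep, and your gel filtration, rates and stability all agree. The missing fifth probably reflects a little inactive protein plus error in the extinction coefficient and burst measurement, none of which matters for preparative charging.

Freeze the pool in small aliquots labeled with the active concentration, taking it as 81% of the total.

For ribosome binding, the useful number is the fraction of tRNA charged, since deacylated tRNA also binds. Measure that for each batch, and store the extracted Val-tRNA at −80 °C in a few millimolar acetate at about pH 5.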